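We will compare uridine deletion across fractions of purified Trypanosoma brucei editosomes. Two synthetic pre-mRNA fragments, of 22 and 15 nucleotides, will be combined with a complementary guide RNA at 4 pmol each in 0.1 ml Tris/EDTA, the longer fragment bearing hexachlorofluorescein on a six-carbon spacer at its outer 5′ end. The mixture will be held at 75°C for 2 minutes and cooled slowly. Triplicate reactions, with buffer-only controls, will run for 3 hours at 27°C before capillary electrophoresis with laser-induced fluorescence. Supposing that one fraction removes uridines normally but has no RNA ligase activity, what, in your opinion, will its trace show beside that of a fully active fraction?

The ligase-deficient fraction should give a shortened fluorescent fragment and nothing longer than the input. If the guide specifies removal of n uridines, signal will move from the 22-nucleotide peak to one at 22 − n, perhaps with partly trimmed intermediates between them. The fully active fraction will also join that trimmed piece to the unlabelled, and therefore invisible, 15-mer, giving an edited product at 37 − n.

Could the bulky dye spoil this by disturbing annealing? It would have to prevent much of the three-stranded substrate from forming. Here it sits on a flexible spacer at the outer end, far from the editing site, where it should alter duplex stability only slightly. Both fractions also receive the same annealed substrate, so a small loss could not selectively remove ligation from one of them.

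The straightforward prediction holds. Expect the trimmed fragment to accumulate without ligase, with no ligated peaks, while the active fraction converts some of that fragment into the longer product. Buffer-only controls should show just the 22-mer.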